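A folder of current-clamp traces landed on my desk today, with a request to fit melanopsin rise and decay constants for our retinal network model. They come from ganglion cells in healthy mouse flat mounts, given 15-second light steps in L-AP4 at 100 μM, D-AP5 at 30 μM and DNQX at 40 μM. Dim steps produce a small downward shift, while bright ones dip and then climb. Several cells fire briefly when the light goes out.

A quick fit could build cone-driven OFF signaling into our melanopsin constants. This cocktail can leave that pathway partly running, probably through GluK1 kainate receptors. Its sustained hyperpolarization would distort the rise, and its offset burst would contaminate the decay.

Before fitting, I need new recordings with 1 μM ACET, which antagonizes GluK1 and should remove most of any leak. I will request control medium followed by cumulative additions of L-AP4, D-AP5 with DNQX, and finally ACET, plus equally timed recordings without ACET to exclude delayed block. Each stage needs our long steps across 11 to 13.5 log photons/cm²/s.

Using the lower envelope, I will compare seconds 10 to 15 with baseline, then examine offset. A dip that is insensitive to intensity but sensitive to ACET suggests leakage. I will fit only the slow, intensity-dependent depolarization surviving ACET.

Reports of leakage are limited and inconsistent across labs, so that voltage comparison is my check. Array spike counts cannot substitute, since they may show nothing while the dip persists.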